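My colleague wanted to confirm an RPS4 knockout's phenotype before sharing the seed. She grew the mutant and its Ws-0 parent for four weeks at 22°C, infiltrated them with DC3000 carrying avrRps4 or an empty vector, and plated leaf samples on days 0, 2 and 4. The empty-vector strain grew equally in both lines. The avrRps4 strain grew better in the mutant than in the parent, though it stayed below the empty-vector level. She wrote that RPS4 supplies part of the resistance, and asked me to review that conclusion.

Her reading is sound, and the ordinary analysis can go ahead.

With this assay, I first ask whether cool growth could be hiding the gene's contribution. That problem arises in Columbia, where the temperature-sensitive gene SNC1 helps cover for a missing RPS4. A Columbia knockout can look normally resistant at 22°C and fully susceptible at 24°C, so it should be measured near 24°C. Findings on that shift vary between laboratories, and anyone using Columbia should check both temperatures locally.

Her plants, however, are Ws-0, which lacks functional SNC1. That source of compensation is absent, and her mutant already has a visible phenotype. She has no need to regrow the plants in a warmer chamber to support her claim.

I would finish the work as follows.

1. Check that day 0 counts are comparable and that both lines shared the same leaf-height temperature, humidity and light.
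2. For each line and later sampling day, take the mean log10 empty-vector count and subtract the mean log10 avrRps4 count. This gives protection.
3. Deduct the mutant's protection from the parent's to estimate the nonredundant contribution of RPS4.
4. Review the controls. The parent is protected, so the assay worked. Equal empty-vector growth gives no sign of raised basal defense in the mutant.
5. Confirm the difference with an independent sowing, as for any phenotype.

The leftover protection is no reason for alarm. Plants without functional SNC1 can have other backups, which two degrees of warming need not remove. Identifying those would take single and double mutants of candidates such as RPS4B, and is a separate project.

Once the repeat agrees, she can send out the seed with the statement that RPS4 is required for full AvrRps4-triggered resistance in Ws-0 at 22°C.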